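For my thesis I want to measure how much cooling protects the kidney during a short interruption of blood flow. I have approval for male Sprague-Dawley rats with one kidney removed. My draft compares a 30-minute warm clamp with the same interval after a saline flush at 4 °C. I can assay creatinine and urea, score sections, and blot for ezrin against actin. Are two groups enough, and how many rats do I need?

Two groups would confound cooling with fluid and surgery. Your warm clamp is mild, and cold saline may well produce greater, more persistent injury. Saline is comparably damaging at 4 and 15 °C, while histidine-tryptophan-ketoglutarate (HTK) preservation solution is gentler, especially at 4 °C.

Test both fluids at both temperatures, and estimate the cooling effect within each fluid. Add sham, clamp-only and unflushed incision-and-repair groups, with equal ischemia in all but the shams.

Reports conflict between laboratories and the evidence is slim, so check the direction in a pilot. From the day 1 creatinine difference d and standard deviation s, calculate 16(s/d)² + 1 rats per group, plus losses, for 80% power at two-sided α = 0.05. Smaller temperature effects will need more rats.

Take blood at baseline and on days 1, 3 and 5, and score necrosis on those postoperative days. Shams should stay normal, and clamped rats should be improving by day 3.

Normalize ezrin to protein disulfide isomerase, because cold may disturb actin, and use the removed kidney as the reference.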